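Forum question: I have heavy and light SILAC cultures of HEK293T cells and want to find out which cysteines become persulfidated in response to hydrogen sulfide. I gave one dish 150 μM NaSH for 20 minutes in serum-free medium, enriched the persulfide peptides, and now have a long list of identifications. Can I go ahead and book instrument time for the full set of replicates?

Best answer: Long lists arise even from untreated cells, so yours does not show induction. Brief NaSH or Na₂S exposure can leave almost every site unchanged, even where polysulfide or hours of GYY4137 raises most. Labs differ, though: salts can raise total persulfidation in other cells over 1 to 24 hours, and why is untested.

First pilot your pulse beside 200 μM Na₂S₄ for 30 minutes, each against vehicle, normalizing to unenriched input. If only Na₂S₄ shifts the ratios, your pulse gives no detectable induction. If neither does, troubleshoot the assay.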